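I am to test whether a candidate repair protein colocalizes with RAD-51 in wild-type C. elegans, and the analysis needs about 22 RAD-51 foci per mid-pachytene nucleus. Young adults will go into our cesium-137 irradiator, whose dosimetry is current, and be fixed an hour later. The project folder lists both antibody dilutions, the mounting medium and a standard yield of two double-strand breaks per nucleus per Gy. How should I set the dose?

Anyone would ask whether an aging source still delivers its nominal dose, but current dosimetry answers that. I am less sure of the yield, a conversion factor obtained on something other than what I will count. Such factors carry the rates of their original material with them, and make new material look more like it than it is. An egg allergen assay corrected with a concentrated reference can understate traces in cookies, because recovery is lower at trace levels, for unknown reasons.

My factor comes from crossover markers and mammalian cells. Taking each break as a focus, I would choose 11 Gy. Yet these nuclei can gain only about 0.7 foci per Gy, a third of the prediction, which only counting could reveal. Nobody knows why. I could end up with 13 foci, including the natural ones, and too few for my analysis.

So I will work from focus counts, expecting about 12 at 10 Gy and 25 at 30 Gy. The dose is roughly (target − 5)/0.7, or 24 Gy. Other labs' results are mixed, so I will pilot 0, 10, 20, 30 and 45 Gy, scoring at least six gonads per dose across two biological replicates. I won't simply overshoot, since 60 Gy or more can change where foci lie along chromosomes. I will interpolate from my own counts and confirm that dose in a fresh batch.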